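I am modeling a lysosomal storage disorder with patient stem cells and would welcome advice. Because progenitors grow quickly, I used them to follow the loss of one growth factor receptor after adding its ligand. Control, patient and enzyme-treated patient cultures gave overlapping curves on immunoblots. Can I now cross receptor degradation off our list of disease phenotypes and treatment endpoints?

Crossing it off now could discard a real, treatable phenotype. A defect may emerge only after differentiation, and even then it may spare the receptor you chose. Change both the cell stage and the range of cargo.

Differentiate all three groups into the affected cell type, keeping progenitors for comparison. Then choose at least two receptors that enter differently. In neurons, a useful pair is EGF receptor and the raft-dependent coxsackievirus and adenovirus receptor, triggered respectively by EGF and recombinant canine adenovirus type 2 fiber knob.

Bind each ligand separately in the cold, warm the cells in ligand-free medium, and sample over a period that gives clear loss in differentiated controls. Divide each receptor band by actin and express that ratio as a percentage of its starting value. For each receptor, ask whether patient cells retain more and whether enzyme closes the gap.

Persistence of just one indicates a cargo-selective endolysosomal defect. Support for this is narrow and entry route is an unproven explanation, so confine your conclusions to the receptors and stages you test.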